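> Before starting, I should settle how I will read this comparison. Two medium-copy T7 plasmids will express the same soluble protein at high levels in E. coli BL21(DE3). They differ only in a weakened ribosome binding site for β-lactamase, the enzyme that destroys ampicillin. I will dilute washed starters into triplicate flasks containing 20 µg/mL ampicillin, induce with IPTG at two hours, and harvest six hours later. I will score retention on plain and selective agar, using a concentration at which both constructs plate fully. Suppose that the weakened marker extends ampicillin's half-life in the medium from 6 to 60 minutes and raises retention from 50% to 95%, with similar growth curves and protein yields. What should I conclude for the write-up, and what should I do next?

The tempting reading is that less enzyme preserves the ampicillin, which keeps selecting throughout expression. That requires the drug to stay above an inhibitory concentration, so let's put your numbers in.

With a six-minute half-life, 20 µg/mL falls to about 2 in twenty minutes. With a sixty-minute half-life, there is 5 at induction, 1.25 two hours later, and about 0.08 at harvest. From general knowledge, susceptible E. coli need roughly a few µg/mL to be inhibited. Even the improved culture therefore spends its last four or five hours essentially unselected, just when T7 expression most favors cells without plasmid. A constant half-life is only an approximation, but rising cell density would tend to speed the late decay.

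Could early selection be enough? It might, since a few extra hours of killing could remove the founders of the later plasmid-free population. But weakening the ribosome binding site also reduces how much β-lactamase the cells make and export. That could improve the competitiveness or plating survival of induced carriers regardless of the drug. Similar growth curves do not exclude this, because optical density pools carriers, noncarriers and cells that can no longer form colonies.

Enzyme carried over from the starters is an unlikely explanation, since you wash them. Poor plating of the weaker marker is already controlled and would push the result the other way. The unchanged yield does matter, however, because nearly doubling the fraction of resistant colonies has bought no extra protein.

I would write that the weakened marker slows ampicillin breakdown and raises retention among colony-forming cells, without improving yield. I am fairly sure that selection does not last until harvest, and I cannot tell whether longer drug survival causes the benefit at all.

Next, run both constructs from washed starters with and without ampicillin, scoring retention at induction and harvest. If the advantage persists without the drug, it belongs to the construct itself. If it disappears, you have good grounds to credit the longer window of early selection.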